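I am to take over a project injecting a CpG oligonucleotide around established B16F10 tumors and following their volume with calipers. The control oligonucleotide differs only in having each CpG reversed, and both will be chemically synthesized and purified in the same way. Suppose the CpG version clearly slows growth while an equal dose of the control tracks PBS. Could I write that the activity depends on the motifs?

I would hesitate if this were plasmid. Empty pcDNA3.1 from an endotoxin-free kit slows these tumors even when it reads below 0.1 EU/ml, yet has little activity after Triton X-114 extraction. With that material I would repurify before pointing to CpG.

My oligonucleotides never pass through bacteria, though, and the control shares their chemistry, purification and dose. Anything contributed by preparation should show up in both groups. Losing activity when only the motifs change is the direct evidence I need. Given that outcome, I will credit the CpG motifs and add no extraction.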